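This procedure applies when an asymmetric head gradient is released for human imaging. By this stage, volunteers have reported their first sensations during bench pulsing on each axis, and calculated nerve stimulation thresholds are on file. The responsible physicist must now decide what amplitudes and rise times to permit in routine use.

1. Retest the face-stimulating left-right axis inside the scanner, ramping to first sensation at several rise times. Bench tests and calculations can both overstate its threshold while other axes roughly agree.
2. Image the glabella's offset at the deepest insertion used. Unnoticed footward displacement inflates this threshold by perhaps 20 mT/m per centimeter.
3. Sample 20–30 volunteers across the intended ages. Younger adults are more sensitive, particularly on this axis.
4. Add runs 2 and 4 cm footward. The slope above has single-coil support, and yours may differ.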